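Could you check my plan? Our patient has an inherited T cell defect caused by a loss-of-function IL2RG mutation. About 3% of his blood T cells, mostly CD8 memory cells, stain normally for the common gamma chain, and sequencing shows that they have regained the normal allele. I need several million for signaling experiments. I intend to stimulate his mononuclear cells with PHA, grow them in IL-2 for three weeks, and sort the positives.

A population's share of a finished line depends on how much it multiplies relative to its neighbors. In LFA-1 deficiency, rare revertant memory cells can fail to divide while deficient cells grow normally, so culture all but erases them. Your patient's gene, however, encodes part of the IL-2 receptor. His deficient cells cannot respond properly to the growth factor you supply, so they should not overgrow the revertants, which may well become enriched. Go ahead with PHA and IL-2, count and restain the line, and sort the positives.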